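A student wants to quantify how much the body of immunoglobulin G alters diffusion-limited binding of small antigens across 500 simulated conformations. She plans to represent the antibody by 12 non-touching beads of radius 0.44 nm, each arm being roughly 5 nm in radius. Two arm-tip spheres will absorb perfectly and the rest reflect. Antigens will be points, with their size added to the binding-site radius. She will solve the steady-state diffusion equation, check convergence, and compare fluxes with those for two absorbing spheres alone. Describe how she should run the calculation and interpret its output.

Reflecting beads reduce diffusive flux only by excluding space. Each bead here occupies about 0.36 nm³, so all twelve total roughly 4 nm³, against roughly 500 nm³ for one arm. Point antigens will pass almost freely through what should be solid protein, and enlarging the binding sites closes none of those gaps.

Her fluxes will therefore nearly equal those for two spheres alone, however well the calculation converges, and will say little about real shielding. She should first rebuild the lobes from overlapping beads or closed surfaces, expanded by the antigen radius. She can then fix the distant concentration, solve each conformation, and average the flux ratios against identically spaced bare sites.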